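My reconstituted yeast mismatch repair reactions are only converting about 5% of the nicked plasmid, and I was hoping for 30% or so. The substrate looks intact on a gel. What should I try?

My first bet is one underactive protein or too much salt carried in with the proteins. Add up the storage buffer contributions and aim for about 100 mM total salt, with 5 mM magnesium, 2 to 3 mM fresh ATP and 100 µM of each dNTP. Then take samples at 30, 60 and 180 minutes at 30°C. A steady rise may mean you only need longer.

If repair stays low, try fresh aliquots and raise each protein threefold in turn, starting with Exo1 and Pol delta. Try less Exo1 too, since excess leaves gaps that won't cut. To separate excision from synthesis, omit Pol delta and look for Msh2-Msh6-dependent gaps, seen as loss of cutting at a site between the nick and mispair. No gaps points to Exo1 or Msh2-Msh6, while good gaps point to Pol delta, PCNA or RFC, which you can test together on a primed circle.

Next, check the substrate, because an intact appearance doesn't establish the nick's position or the mispair. It should run as open circle and resist the diagnostic enzyme. A nick 3' to the mispair also requires Mlh1-Pms1 for Exo1-driven repair.

Include a homoduplex carrying the restored site through your cleanup and digest, since incomplete cutting mimics poor repair. If nothing helps, swap in proteins and substrate from a working batch, one at a time.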